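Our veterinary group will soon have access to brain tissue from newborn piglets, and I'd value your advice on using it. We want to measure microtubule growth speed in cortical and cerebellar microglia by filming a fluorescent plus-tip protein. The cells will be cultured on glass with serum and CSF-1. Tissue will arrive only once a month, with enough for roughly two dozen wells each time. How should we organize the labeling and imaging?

Pilot single-stranded AAV-DJ before investing in mRNA or a specialized capsid with a 5-7 day wait. Microglia are not uniformly resistant to standard AAV: in neonatal mouse cultures with serum and CSF-1, this vector gives trackable plus-tip comets in two days. Results differ between labs even in mouse, and you should treat pig cells as untested.

1. Plate cells from both regions, since your comparison needs usable labeling in each.
2. Add vector encoding CBh-driven plus-tip eGFP, starting at an MOI of 5 × 10^4. Keep untreated and LPS-treated (5 µg/mL) wells beside the virus-only ones.
3. After 48 hours, collect 300 spinning-disk frames at one-second intervals.
4. Compare survival, the proportion of fluorescent cells and inflammatory transcripts, including IL1B and PTGS2 with pig primers.

Success means discrete comets in some cells from each region, with survival and markers close to untreated levels. Otherwise, try another dose or lot before switching delivery methods. Devote next month's tissue to this pilot, and start the regional comparison with the conditions that pass.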